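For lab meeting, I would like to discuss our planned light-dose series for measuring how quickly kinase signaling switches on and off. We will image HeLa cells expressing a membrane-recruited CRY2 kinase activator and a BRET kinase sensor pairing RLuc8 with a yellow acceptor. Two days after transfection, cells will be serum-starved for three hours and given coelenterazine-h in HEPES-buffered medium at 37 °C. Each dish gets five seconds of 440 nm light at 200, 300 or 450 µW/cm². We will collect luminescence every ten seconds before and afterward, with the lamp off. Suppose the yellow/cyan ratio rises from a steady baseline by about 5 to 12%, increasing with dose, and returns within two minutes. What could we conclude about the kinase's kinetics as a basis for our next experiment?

The tempting reading is that the kinase switches on within seconds and off within two minutes. However, the trace combines CRY2 recruitment and release, kinase activity, and dephosphorylation of the sensor.

The recovery time is the difficulty. Assuming ordinary CRY2 with a dark half-life of about five minutes, the fraction still active at two minutes is 0.5^(2/5), or roughly 75%. Your signal would be gone while most of the input remained. Negative feedback or an activation threshold could explain that, and a one-minute half-life would leave only 0.5² = 25%, so the mismatch raises suspicion without proving an artifact.

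Could the light change the ratio directly? Your largest dose is 450 µW/cm² × 5 s = 2.25 mJ/cm². Dividing by 4.5 × 10⁻¹⁹ J per photon gives 5 × 10¹⁵ photons/cm². Multiplying by an assumed absorption cross-section of 4 × 10⁻¹⁷ cm² gives 0.2 excitations per molecule. That could activate some CRY2, but even several times more would barely bleach a fluorescent protein, which typically survives thousands of excitations.

Coelenterazine-h is harder to dismiss because it also absorbs near 440 nm and oxidizes readily. Simple substrate loss should cancel in the ratio, but photoproducts or uncorrected background might not. Afterglow from the dish or medium could also add unequally to two dim channels with the lamp off. Either effect could grow with dose and fade within minutes. The steady baseline argues against drift or ongoing changes in CRY2 activation by the luciferase, but says nothing about effects of the pulse.

I would therefore conclude only that light causes a reversible, dose-dependent ratio change, and would assign no kinase rates yet. I suspect a contribution independent of the kinase, though with only modest confidence.

Make the next experiment the same dose series with a nonphosphorylatable sensor alongside the working one, examining both raw channels. If the transient persists in the mutant, it is not reporting sensor phosphorylation. If it disappears, you have good evidence of real signaling, with timing that describes the whole activator, kinase and sensor system.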